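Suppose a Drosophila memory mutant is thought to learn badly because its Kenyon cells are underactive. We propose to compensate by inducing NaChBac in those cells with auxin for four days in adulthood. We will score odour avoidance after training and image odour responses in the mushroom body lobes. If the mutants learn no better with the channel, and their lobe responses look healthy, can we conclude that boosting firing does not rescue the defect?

Compare spike counts in mutants with and without NaChBac, after identical four-day induction, before judging the rescue. The reason follows from how the signal is made.

Fluorescence tracks calcium, and schematically, calcium = entry driven by spikes + entry without spikes. One measured total cannot determine both terms, so the first can collapse while the sum stays steady. In otherwise normal Kenyon cells, four days of adult NaChBac strongly suppresses spiking and impairs learning while axonal and dendritic calcium looks normal. Plateau depolarisations, aided by local compensation, probably supply the difference.

We therefore need to fix the input and count the output. Patch somata in vivo, hold near −60 mV, and give one-second steps from −40 to +100 pA in 10 pA increments. Count fast, narrow spikes, checked by eye, and omit plateaus.

Failing that, average cell-body ΔF/F over several odours and all cells, including unresponsive ones. This can expose a deficit, but it also contains non-spiking terms and cannot prove a boost.

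Treat the experiment as a test of increased firing only if the counts rise.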